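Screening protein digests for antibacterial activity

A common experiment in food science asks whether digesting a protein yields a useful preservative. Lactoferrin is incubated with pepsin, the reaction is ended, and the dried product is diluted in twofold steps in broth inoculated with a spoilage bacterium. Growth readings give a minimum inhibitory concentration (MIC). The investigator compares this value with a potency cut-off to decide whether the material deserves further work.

The decision can hinge on how the reaction is ended. The customary treatment, 80 °C for 15 minutes, can raise the MIC roughly twentyfold relative to inactivating pepsin with alkali. Replication will not expose the loss when every replicate has been heated.

Heating seems safe because lactoferricin, the best-known antibacterial product, withstands it. However, a crude hydrolysate may contain little lactoferricin and rely instead on larger fragments or combinations of peptides. These might unfold or aggregate when hot, although the mechanism has not been established.

Use the following procedure.

1. Incubate 5% (w/v) lactoferrin for four hours at 37 °C and pH 3.0, with 3 g of pepsin per 100 g of protein.
2. Without heating, add 1 M NaOH gradually, with stirring, until the pH remains at 8.0.
3. Freeze-dry and assay the entire hydrolysate before attempting separation. Ultrafiltered fractions can be far weaker or inactive.
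4. Include undigested lactoferrin and an enzyme blank of equal salt content. Report concentrations as starting protein and keep to one endpoint, such as at least 50% growth inhibition.
5. Verify digestion by SDS-PAGE. Intact lactoferrin is itself antibacterial and may equal or surpass its digests.

The size of the heat penalty rests on limited evidence and must not be used as a correction factor. To measure it, divide a digest, stop one portion each way, equalise pH and salt, and calculate MIC(heated)/MIC(unheated). A value of at least four across independent digests points to real damage, whereas two lies within assay variation. Always retest a failed heated candidate without heat before discarding it.

Activity varies greatly between species, so confirm it against the intended organisms and in the food, including any subsequent cooking. Note also that trypsin and chymotrypsin remain active at pH 8 and require a suitable inhibitor.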